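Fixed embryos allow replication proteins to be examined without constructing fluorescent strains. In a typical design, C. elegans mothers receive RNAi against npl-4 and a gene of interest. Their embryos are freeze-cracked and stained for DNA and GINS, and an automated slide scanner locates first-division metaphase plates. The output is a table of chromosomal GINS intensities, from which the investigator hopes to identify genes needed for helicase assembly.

Low metaphase intensity cannot identify such genes, however it is measured, because activation failure can also remove mitotic CMG. Prepare slides without npl-4 RNAi and examine female pronuclei just after meiosis II, when either defect prolongs condensation. Confirm the delay by live histone imaging, since compact chromosomes may simply indicate a younger embryo. Compare chromosomal with nucleoplasmic GINS, using untreated, cdc-45 RNAi and mcm-10 deletion controls. Absence indicates failed assembly if licensing and nuclear GINS are normal. Persistence, together with CDC-45, suggests failed activation.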